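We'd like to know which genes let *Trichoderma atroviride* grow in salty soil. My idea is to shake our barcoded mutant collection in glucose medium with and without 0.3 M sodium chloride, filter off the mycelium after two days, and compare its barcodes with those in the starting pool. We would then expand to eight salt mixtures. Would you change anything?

I would add plates to the first round. On ordinary sugar media, this organism's liquid-grown mycelium gives almost uncorrelated replicate scores against the starting pool, with R around 0.1. Newly formed conidia from agar reach about 0.6. There is no confirmed explanation, and plates might offer less when you score salt against no salt.

Divide one batch of conidia among salted and unsalted media, in liquid and on agar, with three replicates of each. Handle all starting-pool samples identically. Filter the flasks at 48 hours, and wash new conidia off the plates after 84 hours at 28 °C. Check beforehand that your salt level allows sporulation, because the plate assay depends on it.

Next, calculate salt-versus-control scores and compare replicate correlation, scatter and depletion of any known salt-sensitive mutants. If both formats disappoint, bigger populations, deeper sequencing and extra replicates are worth trying, though only another pilot will show whether they help. If both are similarly good, use whichever better represents your soil question. If agar is still clearly better, screen all eight mixtures spore to spore.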